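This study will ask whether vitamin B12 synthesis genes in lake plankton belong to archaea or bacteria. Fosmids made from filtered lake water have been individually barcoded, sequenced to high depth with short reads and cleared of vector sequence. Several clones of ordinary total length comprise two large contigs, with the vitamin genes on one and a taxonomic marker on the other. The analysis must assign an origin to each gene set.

Marker taxonomy will transfer between contigs only after a vector-free connection is demonstrated. Fragments from two organisms can share a circle with two backbones, an arrangement concealed when short reads collapse the copies and vector is deleted. Ordinary length does not exclude it, because packaging accepts approximately 38 to 52 kb overall.

We will reassemble restreaked clones from long reads, retaining vector and requiring each backbone to be spanned into unique sequence on both sides. Restriction patterns will verify the structures. Vector-separated or unresolved contigs will each be classified on their own evidence.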